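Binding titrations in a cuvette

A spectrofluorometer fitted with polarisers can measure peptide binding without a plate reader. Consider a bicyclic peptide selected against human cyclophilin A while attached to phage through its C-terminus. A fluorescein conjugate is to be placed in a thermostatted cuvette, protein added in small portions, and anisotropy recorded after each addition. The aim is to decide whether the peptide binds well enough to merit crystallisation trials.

Most workers would first label the C-terminus, reasoning that a position able to carry a phage can carry a dye. Yet fluorescein there can give an apparent affinity two or more orders of magnitude weaker than fluorescein at the N-terminus. The evidence extends only to one peptide binding E. coli PBP3, but using a cuvette offers no protection, since it reads the same property of the conjugate as a plate reader does.

Prepare both terminal conjugates. Titrate each at the same concentration and temperature, in the same buffer, and compare the fitted dissociation constants. Before rejecting a weak-looking peptide, measure it without dye by surface plasmon resonance, treating only large discrepancies between techniques as meaningful.

Is trying both ends certain to yield a good tracer? No. Both conjugates could perform poorly, and comparing them does not reveal why. The unlabelled measurement therefore decides the peptide's fate. If it too is weak, choose another hit. If it is tight, proceed to crystallisation, and move or redesign the label for further anisotropy work.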